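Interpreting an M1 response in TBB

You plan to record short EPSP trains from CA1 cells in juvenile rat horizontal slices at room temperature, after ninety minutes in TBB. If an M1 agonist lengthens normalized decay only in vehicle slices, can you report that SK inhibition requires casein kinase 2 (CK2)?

**Problem:** That pattern can occur while the agonist still removes about half the somatic SK current. CK2 inhibitors slow decay independently of agonist, TBB even with SK blocked, and normalization masks this.

**Check:** Results are inconsistent between labs, so compare your own pre-agonist decay with vehicle in milliseconds. A slower or uncertain baseline makes the apparent block inconclusive.

**Action:** Record tails before agonist, in agonist and in 100 nM apamin. Subtract the apamin-resistant current and compare the surviving fraction between groups. Base somatic conclusions, and only those, on this comparison.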